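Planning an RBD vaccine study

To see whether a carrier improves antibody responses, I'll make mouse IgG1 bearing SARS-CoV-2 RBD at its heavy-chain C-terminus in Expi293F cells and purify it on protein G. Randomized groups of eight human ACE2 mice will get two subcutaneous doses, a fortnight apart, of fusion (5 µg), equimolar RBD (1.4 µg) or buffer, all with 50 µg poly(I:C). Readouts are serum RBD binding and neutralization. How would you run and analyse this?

I'll check the dose first. The fusion is roughly 205 kDa with two RBDs, so 5 µg supplies about 49 pmol of RBD, matching 1.4 µg of free protein.

Could preparation differences masquerade as a carrier effect? Acid elution from protein G can cause aggregation, but prompt neutralization, size exclusion and an endotoxin check on both proteins should leave little stimulus beside 50 µg poly(I:C). I'd also confirm comparable ACE2 binding.

I wonder too about antibodies against the carrier. Mouse IgG1 is essentially self, so these should be minor. I'd coat ELISA plates with tag-free RBD, since anti-mouse detection would bind the fusion directly.

I'd run the study as planned, dosing on days 0 and 14 and bleeding before each dose and on day 28. I'd measure RBD IgG titres and pseudovirus 50% neutralization titres from serial dilutions of heat-inactivated serum. My primary comparison would be day 28 log neutralization titres for fusion versus RBD, reported as a geometric mean ratio with its confidence interval, treating undetectable titres as censored. The buffer group defines background. I'd expect higher titres with the fusion, showing a benefit of the whole construct, whether through bivalency, persistence or Fc interactions.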